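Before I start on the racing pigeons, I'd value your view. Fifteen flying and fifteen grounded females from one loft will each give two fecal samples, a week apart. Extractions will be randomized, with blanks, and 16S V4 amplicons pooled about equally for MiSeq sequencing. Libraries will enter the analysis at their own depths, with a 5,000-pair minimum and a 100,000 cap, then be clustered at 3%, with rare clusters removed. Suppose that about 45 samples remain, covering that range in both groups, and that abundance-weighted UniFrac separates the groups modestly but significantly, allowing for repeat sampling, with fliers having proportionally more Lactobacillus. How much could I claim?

My first thought is whether a twentyfold range in depth could manufacture the separation. Shallow libraries miss rare organisms, which matters for richness and unweighted UniFrac. Weighted UniFrac, calculated on proportions, is driven by abundant lineages, though. At 5,000 reads, a taxon making up 20% has a sampling error of roughly 0.6 percentage points, far below ordinary variation between birds. To create a group difference, depth would need to distort abundant taxa substantially and also track flying status. Here both groups span the range and rare clusters are removed, so I don't think that explanation holds.

I also wonder what more Lactobacillus means. Its share could rise because it grew or because other bacteria declined, and sequencing alone can't distinguish these. That limits the wording without undermining the difference. Likewise, unless birds were randomly assigned, whatever led to their being grounded could contribute, as could differences in food intake.

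I would claim that, among females in this loft, flying was associated with a modest difference in fecal bacterial composition, including a higher relative abundance of Lactobacillus. I'd report the effect size and the number of birds behind the 45 samples, and keep the planned depth handling. I would stop short of claiming higher absolute numbers, a benefit to performance, or that flight itself caused the shift.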